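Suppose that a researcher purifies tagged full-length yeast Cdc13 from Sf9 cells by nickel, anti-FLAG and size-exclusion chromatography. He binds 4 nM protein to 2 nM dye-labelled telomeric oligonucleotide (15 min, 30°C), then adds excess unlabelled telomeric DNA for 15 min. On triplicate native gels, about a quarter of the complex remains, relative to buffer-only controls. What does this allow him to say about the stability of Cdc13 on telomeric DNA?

The unlabelled DNA captures protein that leaves the probe, and the buffer-only control accounts for losses from incubation and electrophoresis. A fall to one quarter therefore means that most complexes gave up their original DNA during the chase.

One could wonder whether modifications added in Sf9 cells weaken binding. To explain the result, they would have to affect most of the protein and greatly accelerate release. Yet this preparation binds at low nanomolar concentrations, and Cdc13 is also modified in yeast, so unmodified bacterial protein would not necessarily be a better reference. Nothing here points to a host artefact.

The more relevant limit is in converting one time point into a lifetime. Simple exponential decay would give a half-life of roughly 7.5 minutes, but the remaining quarter could include rebinding if the competitor excess is modest, in which case exchange is faster. Competitor might also assist release, which is plausible for a dimer with multiple DNA-binding surfaces. These possibilities could change the intrinsic off-rate considerably, but neither undoes the observed turnover.

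He can say that Cdc13 binds telomeric DNA tightly but exchangeably, with about three quarters of the complexes releasing their original strand within 15 minutes when competing telomeric DNA is present. He should keep that claim to these in vitro conditions. To quote an intrinsic lifetime, he would need time courses at several competitor concentrations, with a rate independent of concentration supporting spontaneous dissociation and a rising rate suggesting assisted exchange.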